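In online Czech moving-window self-paced reading with a typed answer after every sentence, people given lengthened sentences spend about a quarter less time on the unchanged words than people given short versions. In this task, readers press a key to reveal each word of a masked sentence. Reusing a short-sentence group as the baseline for a manipulation in longer sentences would wrongly credit that gap to the manipulation.

The gap appears when seven-word sentences gain an adverb and a closing clause, whether questions mostly target nouns or adjectives. Recall is also worse, so a harder memory task does not guarantee slower reading. Words that never end the sentence appear to speed up almost as much, although an effect of later additions alone on earlier words isn't established.

One possible explanation is that the mask reveals sentence length, and readers budget less time per word when more are coming. However, the gap is known only between groups tested at different times, so cohort or setup differences could also contribute.

Before comparing reading times across lengths, run a pilot.

1. Randomly assign readers, during the same period, to short or long versions of your baseline sentences, without the manipulation. If your study mixes lengths, counterbalance length within readers instead. Hold trial counts, filler sentences and question types constant.
2. Analyze shared words, excluding those that end either version or directly follow an insertion. Do not first subtract each reader's own baseline speed, which would erase a group difference.
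3. Fit the mixed model log(reading time) ~ length * trial + (1 | participant) + (1 | item), adding supported random slopes. Standardize trial number, and code short as −0.5 and long as +0.5. The percentage change is 100 × (exp(b) − 1), where b is the length coefficient.
4. If the confidence interval excludes any difference large enough to matter, keep your design and run the conditions concurrently. A small between-group pilot will rarely be that precise. If a gap appears or the result is inconclusive, first try matching total length and collecting a new baseline alongside the other conditions.

Equal-length conditions compared at the same word position in one randomized experiment need no length correction. Lengthening every sentence to bring recall down from near perfect is also workable, provided reading-time comparisons stay within the long set.

The gap isn't established for other languages, laboratory testing, yes-no questions, lists with fillers or mixed lengths, displays that hide length, or eye-tracking. In those settings, match total length, including material after the words of interest, whenever that costs nothing and leaves your question intact. Otherwise, run the pilot.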